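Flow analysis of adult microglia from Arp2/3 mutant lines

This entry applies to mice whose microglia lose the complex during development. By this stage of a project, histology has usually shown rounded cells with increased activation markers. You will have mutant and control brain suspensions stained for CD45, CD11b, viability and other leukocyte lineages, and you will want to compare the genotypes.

Most people first look for one brighter cloud. These microglia can instead remain CD45-low while some lose considerable CD11b.

1. Start from live CD45-positive singlets lacking CD3, CD19, Ly6C and Ly6G, because selecting on CD11b can discard mutant cells.
2. Examine all CD11b intensities against a fluorescence-minus-one control to distinguish dim staining from background.
3. If the CD45-low band divides, gate both populations and report low/(low + high) per mouse, since one median hides the division.
4. Verify the pattern in each line, because supporting evidence is limited.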